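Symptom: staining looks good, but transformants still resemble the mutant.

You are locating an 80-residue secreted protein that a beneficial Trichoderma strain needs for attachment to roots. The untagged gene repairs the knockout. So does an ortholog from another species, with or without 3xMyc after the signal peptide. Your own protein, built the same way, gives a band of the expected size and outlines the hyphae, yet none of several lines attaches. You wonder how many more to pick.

Likely cause: The tag has inactivated your protein. Cross-complementation shows shared function, but tolerance of an insertion may depend on charge, packing and processing that differ between orthologs. An inactive fusion can still be secreted to the right place, so neither the band nor the staining clears it.

Remedy: Stop picking colonies and change the construct.

1. Try a shorter tag and a different position in parallel, avoiding residues known to matter. Allow for all of them failing.
2. Pilot ln(0.05)/ln(1 − p) lines each, rounded up, where p is the rescuing fraction of untagged lines. For p = 0.4, six lines give a 95% chance of a rescuer if the fusion is equally active.
3. Quantify attachment beside wild type, knockout and untagged complement, and recheck size and secretion.
4. Preserve the tagged ortholog strain. If no native fusion rescues, use it for microscopy and identify it as a surrogate.
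5. Fractionate wild-type material and blot for the untagged protein, with compartment markers and a lysis control. An antibody that recognizes only denatured protein is sufficient.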